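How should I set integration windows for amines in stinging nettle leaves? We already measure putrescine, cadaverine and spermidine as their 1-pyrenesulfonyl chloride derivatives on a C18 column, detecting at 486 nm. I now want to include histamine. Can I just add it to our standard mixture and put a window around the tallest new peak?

You may need three windows. Unlike your linear amines, histamine can form three products that elute far apart despite sharing one doubly labelled mass. All give excimer emission, so your detector setting is suitable. Using only the tallest wastes signal and assumes its share never changes.

Inject histamine alone at several levels and compare the whole run with a reagent blank, as evidence from other systems is scarce. Keep each excimer peak that tracks concentration, and add their areas for standards and leaves. Watch directly after cadaverine, where you need a resolution of at least 1.5 to avoid counting histamine as cadaverine.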